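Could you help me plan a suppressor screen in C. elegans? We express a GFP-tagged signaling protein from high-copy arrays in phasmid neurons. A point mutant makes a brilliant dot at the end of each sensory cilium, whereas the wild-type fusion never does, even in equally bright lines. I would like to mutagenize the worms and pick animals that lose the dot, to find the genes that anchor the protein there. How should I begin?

Begin by testing whether the dot survives a change of tag, or your screen may recover genes that merely sustain an artifact. GFP may stick to itself where the mutant concentrates, at levels the wild type never reaches locally. Equally bright lines cannot exclude that.

Rebuild both alleles with monomeric mScarlet, changing nothing else, and compare tip enrichment across all four constructs at similar expression. Screen if the difference holds under both tags. Otherwise, pause and immunostain the untagged mutant, since either tag could mislead. This artifact is sparsely documented, but checking costs far less than screening.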